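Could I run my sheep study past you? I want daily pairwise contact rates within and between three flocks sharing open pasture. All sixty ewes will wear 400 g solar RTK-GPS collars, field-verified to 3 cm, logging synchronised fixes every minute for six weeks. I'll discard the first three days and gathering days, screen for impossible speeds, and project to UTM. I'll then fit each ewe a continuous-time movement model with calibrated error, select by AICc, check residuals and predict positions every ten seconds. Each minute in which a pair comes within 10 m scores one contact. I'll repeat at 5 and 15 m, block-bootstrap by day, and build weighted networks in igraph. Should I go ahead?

Let's set the distances side by side. A 3 cm position error is negligible against even the 5 m threshold, and synchronised fixes remove false separations caused by timing. A 400 g collar is under 1% of a roughly 60 kg ewe, so altered behaviour after three settling days seems unlikely.

What can happen between fixes? A grazing ewe covers roughly a few metres a minute, so we sample a typical 10 m encounter several times. Walking at roughly 1 m/s, she could cross a stationary neighbour's contact zone in twenty seconds. Raw fixes would often miss that, but purposeful walking is fairly straight, so ten-second predictions should recover most such passes. We cannot recover a dart out and back within one minute, which leaves some risk of undercounting fleeting encounters, especially at 5 m. Those should contribute little beside sustained grazing and resting together.

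Could the score saturate? Each pair can score at most 1,440 contacts a day, but flockmates on open pasture usually spread over tens of metres or more, so few should approach that ceiling. Long encounters score repeatedly, which suits a network weighted by time in proximity.

Then we have energy. Fixing every minute may keep an RTK receiver and its correction link almost continuously awake. At roughly 0.1 to 0.2 W, we need about 2.5 to 5 Wh daily. A collar this size might store roughly 30 Wh and harvest a few more each day, depending on season and fleece shading. That could balance, but a daily deficit of 1 Wh would empty it in about a month, and the model cannot reconstruct contacts across long outages.

I'm fairly confident in the sampling and analysis, and less sure of endurance. Go ahead, with one precaution: use the three discarded days to confirm that the collars' charge balance will support six weeks.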